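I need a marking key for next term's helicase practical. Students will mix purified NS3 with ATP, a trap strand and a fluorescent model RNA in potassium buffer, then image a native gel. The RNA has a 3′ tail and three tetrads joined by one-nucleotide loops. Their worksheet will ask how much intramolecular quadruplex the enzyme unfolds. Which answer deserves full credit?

I can't accept duplex yield, even blank-corrected. With this RNA, NS3 builds up duplex while depleting the intermolecular quadruplex, and the intramolecular band doesn't measurably shrink. Both folds would give identical product.

Students therefore need starting and final lanes, with and without helicase. They'll express every band as a share of its entire lane, counting slow material, then compare the intramolecular share's decrease against trap alone. Where that share is unchanged, I'll award full marks for showing the calculation and concluding that no net intramolecular unfolding was detectable.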